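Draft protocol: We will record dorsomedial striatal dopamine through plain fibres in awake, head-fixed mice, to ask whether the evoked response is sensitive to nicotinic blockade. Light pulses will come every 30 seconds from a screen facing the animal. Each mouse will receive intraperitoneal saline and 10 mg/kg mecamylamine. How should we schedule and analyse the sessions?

Comments: Scheduling matters only if the block can show, and an overwhelming input can conceal a partial loss. A large inoculum lets a defective Borrelia strain equal its parent in immunodeficient mice, probably because burdens level off. Something similar may explain why injected mecamylamine can spare dopamine evoked by optogenetic cortical stimulation, which calls for local infusion.

Your light, however, acts through the eyes. This dose reduces visually evoked dopamine by roughly 60%, so keep the injections.

1. Give drug and saline on separate, counterbalanced days.
2. Record before and after each injection, with identical timing.
3. Express the later peak as a percentage of baseline.
4. Compare drug with saline within mice.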